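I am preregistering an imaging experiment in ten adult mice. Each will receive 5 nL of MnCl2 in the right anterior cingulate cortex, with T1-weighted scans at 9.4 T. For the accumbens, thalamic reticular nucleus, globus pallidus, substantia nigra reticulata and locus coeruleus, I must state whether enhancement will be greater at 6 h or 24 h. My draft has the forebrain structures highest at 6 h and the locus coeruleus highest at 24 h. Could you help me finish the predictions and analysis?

Submitted as it stands, your draft would probably get both the locus coeruleus and the globus pallidus backward. It treats the overnight interval as travel time, although manganese arrives early and the injection site nearly empties by 24 h. The change you measure is continuing supply minus clearance.

1. Estimate arrival as path length divided by speed. Using the optic nerve figure of about 5 mm/h, an 8 mm route takes under two hours. Distance therefore cannot rank your regions at either delayed scan.
2. Predict that the locus coeruleus and reticular nucleus will be brighter at 6 h. Direct targets tend to fade with the source, even when their input is sparse.
3. Predict that the globus pallidus and nigra will be brighter at 24 h, possibly because the heavily loaded striatum keeps supplying them. Expect a gain in the ipsilateral accumbens too.
4. State that these predictions concern intensity. Extent, the fraction of a structure's voxels that are significant, can hold steady while intensity falls.
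5. Scan before injection and at 30 min, 6 h and 24 h. Align and intensity-normalize the images.
6. Locate each injection by its dark core at 30 min, since a shift of a millimeter can change the targets. Confirm that the site fades by 24 h.
7. Place bilateral regions about 0.3 mm wide. Calculate 100 × (S(t)/S(30 min) − 1), where S is mean intensity. This reference discounts early diffusion.
8. Compare 6 h with 24 h in a mixed model with animal as a random effect.
9. Inspect fluid and tissue beside the locus coeruleus for ventricular spillover before crediting its early signal to axons.

Label the directions provisional, as the evidence is limited and comes from males. The relay rule is imperfect, since the striatum receives direct input yet its enhanced volume can keep growing. Do not claim a peak time or a synapse count from two delayed scans.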